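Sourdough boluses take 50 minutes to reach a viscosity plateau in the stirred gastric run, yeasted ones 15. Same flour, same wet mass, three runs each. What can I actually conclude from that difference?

You can conclude that these sourdough boluses take about three times as long to reach a steady viscosity in your test, provided the two sets of runs are clearly separated. My best guess is that they break up and hydrate more slowly. A plateau only means that the torque has stopped changing, though, so it doesn't establish slower starch or protein digestion, gastric emptying or glycaemic response.

Nor can you credit sourdough fermentation yet. If each set came from one loaf, you have compared two loaves. Equal wet mass also doesn't guarantee equal solids, because bread moisture and saliva uptake vary, and a denser crumb alone could slow the breakup. Acidity matters as well: the sourdough starts at a lower pH and buffers differently, which can change both pepsin activity and how long salivary amylase survives.

Look at the direction of the curves. A slow rise suggests gradual dispersal, swelling or polymer release, while a slow fall suggests particle breakdown or enzymatic thinning. Compare starting and final viscosities, and use the time to half the total change, which is usually less subjective than the start of a plateau.

Look in the cup too, since an intact bolus riding on the paddle can also give a flat trace. If that happens in a smooth RVA cup, keep the standard paddle and add three thin vertical wall baffles for the lump to break against, leaving about 1 mm clearance. Rerun both breads, treating the viscosities as comparative. Brief spikes then probably mark fragments catching, so the time they stop is a rough guide to disintegration, which sieving can check.

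Next time, use three independent bakes of each bread, matched for age, with the same chewer, chewing time, dry solids and gastric pH. Stop extra runs at 15 and 50 minutes, check the pH, rinse the contents over a 1 mm sieve, then dry and weigh what remains. More sourdough retained at 15 minutes, with the gap closing by 50, would support slower disintegration.

The quickest single check is to run both sets of boluses thoroughly dispersed. If the gap disappears, bolus structure is the likely explanation. If it persists, repeat without pepsin to see whether it depends on proteolysis. A yeasted loaf acidified to the sourdough's pH with lactic and acetic acids would then show whether acid alone reproduces the effect.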